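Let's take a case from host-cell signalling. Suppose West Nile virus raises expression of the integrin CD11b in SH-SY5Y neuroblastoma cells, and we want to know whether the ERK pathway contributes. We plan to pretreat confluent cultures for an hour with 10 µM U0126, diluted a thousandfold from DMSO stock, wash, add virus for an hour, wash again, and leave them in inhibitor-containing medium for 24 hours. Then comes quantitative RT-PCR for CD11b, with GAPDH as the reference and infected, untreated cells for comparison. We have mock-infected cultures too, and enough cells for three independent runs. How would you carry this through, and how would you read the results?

Let's follow the CD11b message from its induction to the final ratio. First the cells meet the inhibitor, which brings 0.1% DMSO that our untreated comparison lacks. Could the solvent lower the message? DMSO can alter differentiation and CD11b expression, but chiefly at around 1% or more. To mislead us, a tenth of that would have to erase a substantial part of the induction, which is unlikely.

Next we wash, and because U0126 is reversible, ERK can recover during the hour with virus. An early pulse could escape inhibition, but the drug is back for the following 24 hours, when viral replication and most message accumulation should occur. That gap slightly weakens a negative result without undermining a positive one.

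Finally we harvest the attached cells, leaving any dead, floating ones behind, and divide by GAPDH. This corrects for modest cell loss, but CD11b could also fall because the remaining cells carry less virus. That would take an appreciable change in infection, which we can check by measuring viral RNA in the same extracts. Even then, it would mainly change how the pathway contributes.

So we can go ahead with the three runs, including mock and infected cultures with and without inhibitor, and matching DMSO as a cheap routine measure. We confirm that phospho-ERK falls, check viability, and use DNase-treated RNA with steady GAPDH values per unit input. Then we calculate fold changes against mock, comparing ΔCt values across runs. If U0126 blunts the induction in healthy cells, we read that as evidence that MEK–ERK signalling contributes to the rise in CD11b mRNA. Unchanged viral RNA points to the host response itself, while a parallel fall leaves an indirect route open. If induction persists despite suppressed phospho-ERK, sustained ERK activity probably isn't required.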